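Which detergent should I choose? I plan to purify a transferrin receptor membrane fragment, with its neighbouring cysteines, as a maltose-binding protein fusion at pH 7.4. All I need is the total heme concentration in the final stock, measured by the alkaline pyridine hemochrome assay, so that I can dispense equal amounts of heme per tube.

Anything present in bulk throughout a preparation may alter the property being measured, much as the salt used to stabilise the protein PAI-1 blunts its response to copper. Indeed, your fragment can show two cysteine ligands in Triton X-100 and apparently only one in dodecyl maltoside.

That misleads only when the readout depends on the protein's own ligands. Your assay denatures the protein and replaces them with pyridine, so either starting state gives the same spectrum.

Pick one mild detergent that you stock. Fresh Triton at 1% for extraction and 0.1% afterwards will do. Assay an aliquot, calculate heme from the reduced-minus-oxidised spectrum, and dispense. You need no second detergent.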